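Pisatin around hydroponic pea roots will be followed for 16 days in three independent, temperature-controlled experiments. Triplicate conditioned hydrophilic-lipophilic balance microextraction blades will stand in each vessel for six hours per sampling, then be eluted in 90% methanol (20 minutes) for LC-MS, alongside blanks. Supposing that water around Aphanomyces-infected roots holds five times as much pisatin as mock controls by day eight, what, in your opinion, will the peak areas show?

If this gave the wrong ratio despite clean blanks and tight triplicates, I would look first at uptake. A blade collects only part of the dissolved pisatin, and that fraction could vary in a way that whole-sample extraction would avoid. But with the same coating, conditioning, temperature and six-hour exposure, uptake is proportional to free concentration even before equilibrium. Differences in flow or placement might contribute a few tens of percent, as a rough estimate, whereas erasing your effect would take a fivefold bias between treatments.

The harder error to see would be one shared by every blade in the infected vessels. Decaying roots release material that could compete for the sorbent or suppress ionisation, and blanks contain none of it. However, hydroponic medium is dilute, the coating has substantial capacity, and chromatography separates pisatin from most salts and polar exudates. Modest compression of the ratio is plausible, but losing the difference is unlikely. Comparing the response to a pisatin spike in infected and mock medium would measure this. Incomplete elution should remove a similar fraction from both groups and cancel.

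I expect day-eight pisatin peak areas to be roughly five times higher around infected roots, provided the mock peaks are quantifiable and the infected peaks are within the detector's linear range. Absolute areas may shift between experiments more than the ratio does. They will reflect free pisatin during each sampling window, and the method suits that comparison as planned.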